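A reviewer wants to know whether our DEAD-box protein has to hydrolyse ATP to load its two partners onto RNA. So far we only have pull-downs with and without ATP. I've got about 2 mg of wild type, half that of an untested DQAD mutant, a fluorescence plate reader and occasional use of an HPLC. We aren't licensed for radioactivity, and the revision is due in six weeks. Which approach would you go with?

I'd extend your existing pull-down to ATP analogues, with DQAD as a supporting test. Use biotinylated RNA as bait and blot for all three proteins.

- In week one, screen DQAD with an NADH-coupled ATPase assay, reading fluorescence at 340/460 nm. Start with 0.5 to 1 µM protein, with and without RNA and partners, which could stimulate residual activity. Confirm ATP-dependent RNA binding too, by anisotropy if your reader has polarisers.
- In weeks two to four, compare wild type with no nucleotide, ADP, ATP, AMP-PNP and ADP-beryllium fluoride, using 1 to 2 mM nucleotide and excess magnesium. Include DQAD with no nucleotide, ATP and AMP-PNP, plus partners alone. At 5 µg per reaction, triplicates use little of your stock.
- Use the HPLC to check the ADP and AMP-PNP for contaminating ATP, which hexokinase and glucose will remove.
- If DQAD loads the partners, test for a single turnover, which could suffice for loading yet look flat in the NADH assay. Incubate 10 µM protein with 5 µM ATP, RNA and partners for your loading time, acid-quench to free bound ADP, neutralise and run HPLC beside wild-type, time-zero and no-helicase controls.

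Loading with an analogue is strong evidence that hydrolysis is unnecessary. Loading by DQAD adds to that only if it leaves the ATP intact. If both support RNA binding but only wild type with ATP loads the partners, hydrolysis or product release is probably required. Failure with AMP-PNP alone means little, since it mimics ATP poorly for some DEAD-box proteins.

Keep nucleotide in the washes so complexes survive, and skip ATPγS, which these enzymes can hydrolyse. If DQAD misbehaves, rely on the analogues and show that any loading needs the helicase.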